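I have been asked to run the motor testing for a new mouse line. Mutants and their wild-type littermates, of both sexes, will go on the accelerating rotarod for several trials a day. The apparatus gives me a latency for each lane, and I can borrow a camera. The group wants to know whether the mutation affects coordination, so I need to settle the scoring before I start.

What should stop my clock? Mice can cling and ride around the rod. Stopping at the first ride could erase a real difference in holding on, while timing only falls could make that difference look like clumsiness. So in every trial I will record the first full passive rotation, the rotation count and the fall time. Then I will compare genotypes before and after that rotation, counting rotation-free trials entirely as walking. Shorter walking would fit poor coordination. Similar walking with earlier falls and fewer rotations would suggest reduced grip or motivation.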